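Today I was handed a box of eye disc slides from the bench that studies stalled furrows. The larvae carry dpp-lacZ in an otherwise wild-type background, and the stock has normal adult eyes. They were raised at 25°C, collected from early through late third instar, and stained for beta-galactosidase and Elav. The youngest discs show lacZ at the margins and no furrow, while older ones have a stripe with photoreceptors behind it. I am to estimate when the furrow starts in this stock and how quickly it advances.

Discs with lacZ and no furrow would give me pause in a partial knockdown or hypomorph. There, the reporter chromosome can tip struggling tissue into failure, and I would want siblings without it before naming the defect. These animals are otherwise wild type, so there is no weakened genotype to enhance. The older discs differentiate and the adults have normal eyes. I can read the youngest discs as simply not having started yet.

I'll do the usual time course. After hiding the collection times, I'll score one disc per larva for a furrow and count Elav-positive rows near the midline, using the lacZ stripe to help locate the front. Plotting the fraction with a furrow against age will show the interval in which half have initiated. The slope of row count against age, once differentiation is under way, will give rows per hour.

Beta-galactosidase persists after transcription stops, so I won't use the stripe's trailing edge for timing. I'll report the width of the egg collection window as a limit on precision. No new crosses are needed.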